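An immunologist would naturally assume that a bright positive control makes a blank sample trustworthy. Yet in mice carrying an inflammation reporter, lungs can stain strongly after bacterial endotoxin and stay blank after carbon particles, although both cause inflammation. The staining is probably too insensitive for the milder response.

In general, a test validated on a strong responder can leave a weaker one at background.

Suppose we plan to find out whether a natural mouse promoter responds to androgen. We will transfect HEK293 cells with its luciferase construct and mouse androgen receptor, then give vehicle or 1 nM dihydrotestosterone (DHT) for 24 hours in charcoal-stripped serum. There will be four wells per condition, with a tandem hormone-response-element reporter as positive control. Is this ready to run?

Match the parts:

| Role | Lung | Transfection |
|---|---|---|
| Strong control | Endotoxin | Tandem elements |
| Possibly faint response | Carbon | Natural promoter |
| Tempting error | "No cells respond" | "Androgen has no effect" |

The match is one of logic only. The lung calls for a more sensitive readout, whereas a promoter may need more input.

An androgen reporter's curve depends on its promoter, and can be steeper and lie at higher doses than receptor affinity suggests. In COS-7 cells, the natural PSA promoter can be nearly silent at 1 nM DHT, where tandem elements work well, yet strongly induced at 10 nM. Results vary among laboratories, and for this mouse promoter it is only a suspicion.

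Check before running the plan. Test both reporters with vehicle and 1, 3, 10, 30 and 100 nM DHT, including cells without receptor to confirm that any high-dose signal is specific.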